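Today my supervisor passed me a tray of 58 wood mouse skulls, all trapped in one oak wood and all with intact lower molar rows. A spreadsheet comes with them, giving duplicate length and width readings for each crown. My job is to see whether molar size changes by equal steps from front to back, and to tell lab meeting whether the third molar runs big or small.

Equal steps means the inhibitory cascade, M3 = 2M2 − M1. But "big or small" may have two answers. If these third molars are long and narrow, they could overshoot by length and undershoot by area. Neither measure has a proven advantage, so picking one would let my choice decide the biology.

I will average the duplicates, multiply length by width for area, and check that the sexes can be pooled. Then I will analyze length and area side by side in the same mice. Each gets D = (M3 − 2M2 + M1)/M1 per animal, with a 95% bootstrap interval for the mean. Each also gets a reduced major axis fit of M3/M1 on M2/M1, compared with slope 2 and intercept −1.

My slide will show both directions, labeled by measure. An unqualified "big" requires both intervals above zero, and "small" requires both below. Failing that, I will plot width ratios to see whether shape explains it. Little is known about how widespread such reversals are, so I will not assume one.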